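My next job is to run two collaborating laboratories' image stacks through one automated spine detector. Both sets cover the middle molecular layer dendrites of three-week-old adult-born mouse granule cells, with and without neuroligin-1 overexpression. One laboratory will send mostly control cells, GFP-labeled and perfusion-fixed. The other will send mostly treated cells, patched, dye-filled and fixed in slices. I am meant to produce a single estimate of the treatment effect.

Shared software does not make these counts interchangeable. Such cells show a little over half the perfused density when filled in slices, so pooling would drag my treated mean down disproportionately.

I will divide treated density by control density within each laboratory. For neuroligin-1, I expect similar ratios, with about half the absolute gain in the filled set. If the fills leave thin spines invisible, changing detector settings cannot be relied on to close the gap. I will keep the densities separate and give a common ratio only after confirming that the two agree.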